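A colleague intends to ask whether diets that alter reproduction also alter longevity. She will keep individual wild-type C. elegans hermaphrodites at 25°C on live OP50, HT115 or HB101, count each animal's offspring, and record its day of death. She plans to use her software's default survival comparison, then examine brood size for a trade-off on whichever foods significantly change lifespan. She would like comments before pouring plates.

The husbandry can stay, but the survival analysis should change. The default is usually logrank, which can miss the very effect she wants to study. In fertile wild-type worms at this temperature, HT115 and HB101 raise mean lifespan by some 15% over OP50. Most of the mortality difference falls before the tenth day of adulthood, after which the curves draw together. Logrank allows the later deaths to dilute or offset the earlier ones, so she could wrongly conclude that a food leaves longevity untouched.

First, she should specify now that each comparison with OP50 will use the generalized Wilcoxon test as primary. Its Gehan-Breslow form multiplies observed minus expected deaths at each time by the number of worms at risk, giving most influence to the period when these foods differ.

Second, she should run all three diets together and score deaths daily, including throughout egg laying. Censoring rules should be settled beforehand and applied equally. Animals that die before finishing their broods must stay in the survival records.

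Third, she should show the Kaplan-Meier curves with mean lifespan and age at 75% mortality. Logrank belongs next to Wilcoxon in the results, because Wilcoxon is less able to see a late difference.

Fourth, she should subtract the OP50 mean from each other mean and attach a 95% confidence interval. The margin is approximately 1.96 times the square root of the sum of the two squared standard errors. That interval tells her which effect sizes remain plausible.

Fifth, any claim that a diet changes brood size without changing lifespan needs replication and an interval that rules out the smallest lifespan difference she cares about. If she switches tests after viewing the curves, the finding needs a fresh cohort.

I recommend going ahead with Wilcoxon prespecified, dropping the significance filter, and comparing brood size with the estimated lifespan difference on every food.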